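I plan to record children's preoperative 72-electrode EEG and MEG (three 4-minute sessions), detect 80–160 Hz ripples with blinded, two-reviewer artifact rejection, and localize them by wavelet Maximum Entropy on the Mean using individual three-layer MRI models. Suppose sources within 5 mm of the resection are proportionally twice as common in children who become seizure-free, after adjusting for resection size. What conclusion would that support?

My first concern is whether these sources lie where the ripples really arise. Ripples outside the head are faint, and twelve minutes may yield only a few per child, so some will be misplaced. Individual head models and a method suited to extended, oscillatory sources help, and blinded review should remove much of the muscle artifact. Even so, I would expect errors of roughly a centimetre or more, which exceeds the 5 mm margin.

What would those errors do to the comparison? To create a twofold difference, they would have to move sources toward the resection preferentially in children who later become seizure-free. The reconstruction knows nothing about outcome, so ordinary noise should scatter sources across the boundary in both groups and shrink the contrast. A resection is also usually centimetres across, so I need less precision than the margin suggests. Larger resections would catch more stray sources by chance, but that has been adjusted for. I doubt that mislocalization explains the result.

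I also wonder whether children with a compact, superficial lesion have both easily localized ripples and better surgical prospects. That is plausible, and ripples often accompany spikes that already guide the surgeon. It limits any claim that ripples add independent information, although they would still be marking the relevant tissue. Comparing them with lesion status and spike localization would address that.

Provided the difference holds with the child as the unit of analysis, I would conclude that noninvasively localized ripples tend to mark epileptogenic tissue, and that removing more of the ripple-generating region is associated with seizure freedom. That supports their use as a candidate presurgical biomarker in children with detectable ripples. It would not establish 5 mm accuracy, show that every ripple is pathological, or prove that extending a resection to include ripple sources improves outcome, which would need prospective testing.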